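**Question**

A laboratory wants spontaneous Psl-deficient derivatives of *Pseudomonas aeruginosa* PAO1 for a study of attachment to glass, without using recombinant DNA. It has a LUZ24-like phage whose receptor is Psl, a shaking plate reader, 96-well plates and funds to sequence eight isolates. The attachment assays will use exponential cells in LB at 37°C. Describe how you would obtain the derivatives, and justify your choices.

**Model answer**

The phage can enrich for cells that lack Psl, but this means selecting for the loss of something whose abundance varies with growth conditions. Wherever the parent itself displays little of a target, it may escape along with the mutants, and its far greater numbers then hide them.

It is tempting to select in LB to match the later assays. However, exponential PAO1 in LB has roughly a tenth of the surface Psl found in minimal medium, and can grow despite the phage, probably for that reason. The sequencing budget could be spent on eight copies of the parent.

Because the medium can determine whether Psl mutants are recoverable, and findings differ between laboratories, I would first establish where our parent is cleared. I would compare LB with MOPS minimal medium containing 20 mM acetate, calcium and iron, following 10⁵ CFU/mL for 24 hours with and without phage at MOI 1. I would look for visible clearing and a low ratio of infected to control curve area.

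Assuming that acetate succeeds, I would preculture in it to OD600 0.5, then shake 90 wells, each with 10⁴–10⁵ cells and 10⁸ PFU in 200 µL, for 36–48 hours. Before sequencing, I would streak independent survivors three times and confirm resistance beside the parent, all on that same medium.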